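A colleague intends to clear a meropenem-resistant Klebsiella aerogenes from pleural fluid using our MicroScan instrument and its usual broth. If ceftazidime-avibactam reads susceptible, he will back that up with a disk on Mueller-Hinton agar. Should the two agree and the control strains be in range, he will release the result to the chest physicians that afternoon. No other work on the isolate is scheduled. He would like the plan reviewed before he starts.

The plan needs a direct test for metallo-β-lactamases (MBLs), zinc-dependent enzymes that avibactam does not inhibit. In standard Phoenix and Micronaut-S broths, some Enterobacterales with working MBLs test susceptible, and added zinc exposes resistance in most of them. Whether low zinc does this on MicroScan or with disks is unsettled, but if it does, his two results could agree and both mislead. I would revise the plan as follows.

1. Before release, test for the MBLs NDM, VIM and IMP by PCR. Without PCR, try a lateral flow assay first. A negative allows normal reporting, within the assay's coverage. A positive means flagging the susceptible result as unreliable and calling the physicians.

2. After a positive, check that the enzyme works. Suspend the isolate in tryptic soy broth with and without 5 mM EDTA, and incubate a 10 µg meropenem disk in each tube for four hours. Move the disks to a lawn of E. coli ATCC 25922 for 18 hours. A small or absent zone without EDTA shows carbapenemase activity. If EDTA then enlarges the zone by at least 5 mm, a working MBL is indicated.

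3. If no MBL activity appears, leave the flag on. Consider a serine carbapenemase masking the EDTA effect, and sequence for a broken gene. Confirm any defect, since sequencing can produce artifacts.

4. If the enzyme works and he wants an explanation, the first thing to try is retesting in broth with and without zinc sulfate, added at several doses from 0.0682 to 0.1706 mM. He should include replicates, control strains and growth controls. These unvalidated values stay out of the report, and continued susceptibility would not exclude an MBL.

I would approve the plan once release depends on the MBL test.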